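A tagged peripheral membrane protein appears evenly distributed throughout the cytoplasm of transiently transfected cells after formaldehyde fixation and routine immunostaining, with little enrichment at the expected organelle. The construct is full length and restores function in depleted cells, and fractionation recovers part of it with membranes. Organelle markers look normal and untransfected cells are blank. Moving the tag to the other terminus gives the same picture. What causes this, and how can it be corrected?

The likeliest cause is that excess cytosolic protein is masking a correctly localised membrane pool. Overexpression can saturate binding sites, and formaldehyde fixes the unbound protein in place, whichever end is tagged. The rescue and fractionation both suggest that targeting works.

The quickest test and remedy is to release the soluble pool before fixation. Start with 40 µg/ml digitonin in a cytosol-like buffer for 5 minutes on ice, which opens the plasma membrane while largely sparing organelles, then wash gently and fix. Alternatively, use about 0.05% saponin for 30 to 60 seconds, then fix immediately. Extraction may not work for every protein or cell type, so compare with an unextracted coverslip, and include soluble GFP, which should wash out, and an organelle marker, which should remain.

If that is not enough, consider these adjustments:

- Lower the expression with a weak or inducible promoter, or fix 6 to 12 hours after transfection, and image the dimmest cells.
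- If extraction removes everything, binding may reverse too quickly. Shorten the treatment or image a fluorescent fusion live at low expression.
- If the organelle is visible live but not after staining, processing is removing the protein or the tag is inaccessible. Use saponin instead of Triton after fixation, or detect the fusion's own fluorescence.

Endogenous tagging is the longer term fallback. When comparing conditions, keep extraction times identical and use fractionation to estimate the proportion bound, since extracted cells no longer report total expression.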